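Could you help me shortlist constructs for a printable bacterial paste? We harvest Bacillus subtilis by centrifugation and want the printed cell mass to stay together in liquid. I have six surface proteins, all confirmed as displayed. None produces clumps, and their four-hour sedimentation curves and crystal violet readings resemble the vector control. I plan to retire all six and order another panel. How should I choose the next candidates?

Hold the order, because your six candidates have not been tested for the property the paste needs. Sedimentation depends on floating cells catching one another, and crystal violet depends on attachment to a surface. A protein can fail both and still hold packed cells together.

1. Bring late exponential cultures, including the control, to OD600 0.5 in growth medium.
2. Spin 5 mL in matching 15 mL tubes at 3,200 × g for 5 minutes at 4 °C.
3. Keep each pellet intact beneath its supernatant. Resuspending it erases the signal.
4. Roll at 33 rpm at room temperature, reading OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes.
5. Finally, resuspend completely and compare total OD to check for unequal growth or lysis.

Run three independent experiments and compare trapezoidal areas under the curves by one-way ANOVA with Tukey's test. Advance constructs with smaller areas than the control to printing trials.

This approach has little validation across species, so first adjust the spin and timing until your control disperses gradually.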